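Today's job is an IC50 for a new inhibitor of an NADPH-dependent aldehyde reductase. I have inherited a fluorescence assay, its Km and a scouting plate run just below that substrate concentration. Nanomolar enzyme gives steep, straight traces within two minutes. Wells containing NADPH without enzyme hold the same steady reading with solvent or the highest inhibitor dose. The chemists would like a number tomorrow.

I would distrust fluorescence if turnover were slow and the compound dimmed NADPH, since blanks could then outrun inhibited reactions and I would need to quantify product by chromatography and mass spectrometry. Here the top dose leaves the NADPH reading unchanged and steady, and the enzyme gives plenty of slope. The plate reader will do.

I will run the dilution series in triplicate, subtract matched blanks from the initial slopes and express rates as percentages of the solvent control. Fitting 100/[1 + ([I]/IC50)^h], with slope factor h, gives the chemists their number.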